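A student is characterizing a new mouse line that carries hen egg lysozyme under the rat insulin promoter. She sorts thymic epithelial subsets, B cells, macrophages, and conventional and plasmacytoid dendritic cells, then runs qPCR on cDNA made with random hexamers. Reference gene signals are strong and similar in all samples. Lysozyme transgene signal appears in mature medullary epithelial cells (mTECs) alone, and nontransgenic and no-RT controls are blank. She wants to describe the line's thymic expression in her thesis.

**1. When can this assay exaggerate a transgene's distribution?**

It can when cells contain antisense RNA, which hexamers also copy. This possibly explains why RIP-mOVA gives signal across antigen-presenting subsets, including dendritic cells, whereas RIP-OVAhi gives it only in mature mTECs. Promoters and functional experiments cannot replace checking each line.

**2. Does she need to separate the strands?**

No. Her other populations are negative in an assay that detects both.

**3. What should she report?**

She should report ordinary reference-normalized values and conclude that detectable thymic expression is confined to mature mTECs among the populations tested.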